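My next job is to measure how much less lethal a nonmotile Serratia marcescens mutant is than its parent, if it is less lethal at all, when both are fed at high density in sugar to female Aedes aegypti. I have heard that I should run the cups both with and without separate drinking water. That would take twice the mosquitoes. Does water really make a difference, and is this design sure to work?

Yes, water makes a difference. Female Aedes aegypti on dense S. marcescens live longer with it. And yes, running both conditions will show me how far my strain comparison depends on water, which the suspension alone cannot do.

What I cannot count on is that my mutant will gain more than its parent. The evidence covers one isolate and an attenuated derivative. With the virulent parent, water adds a few days to median survival, and with the derivative it adds something approaching two weeks. That derivative is the less lethal strain in both setups, but with water its hosts last at least as long as uninfected females.

Could I just give everyone water, then? No, because nobody has shown that this measures virulence better, and I might dismiss a strain as harmless too early. Water may ease dehydration, or it may reduce how many bacteria the females swallow. My design works without my knowing why it helps.

I will randomize one cohort, aged 5 to 7 days, into replicate cups for parent, mutant and sterile sucrose. After 24 hours with neither sugar nor water, half the cups of each treatment will get their own water supply for the rest of the assay. The bacteria go on at an OD600 of 80 in 10% sucrose on day 0 and again on day 2.

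Between 24 and 48 hours, I will plate six guts from each group on selective agar. I need four or more positives wherever I fed bacteria, and zero in the controls. That verifies early infection only, so I will make no claim about matched intake or persistence.

Then I will log deaths daily and present the gap between parent and mutant once for each condition. I could drop a condition later, for these strains at this dose, only if water moved neither survival nor that gap. For this run, I am requesting the double batch.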